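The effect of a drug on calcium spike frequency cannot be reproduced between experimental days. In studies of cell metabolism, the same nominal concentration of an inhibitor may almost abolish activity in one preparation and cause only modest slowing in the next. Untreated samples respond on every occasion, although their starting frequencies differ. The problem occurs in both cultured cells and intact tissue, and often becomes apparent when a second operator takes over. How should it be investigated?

Start by testing whether the delivered dose varies. Many metabolic inhibitors, including oligomycin and rotenone, are hydrophobic, so adsorption to plastic, albumin binding, mixing and the amount of tissue all change the free concentration. Use single-use stock aliquots, fresh dilutions and constant solvent (0.1% or less), with fixed bath volume and exposure time. Replace or clean tubing, which can carry drug between runs.

The next candidate is metabolic state, since glycolytic preparations tolerate mitochondrial inhibition better. Standardise glucose, pyruvate, confluence and time since feeding or dissection. Third is stimulus strength, because activity near threshold is easily abolished. Fix agonist concentration, temperature and dye loading, and plot inhibition against starting frequency in the existing data.

The quickest discriminator is a crossover. Have both operators test both people's drug dilutions on one split preparation, with time-matched vehicles, on three days. An effect that follows the solution implicates its preparation, one that follows the operator implicates handling, and one that follows the day suggests biology. Watching each other often reveals unwritten differences.

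Measure target inhibition in parallel, for example by oxygen consumption. Equal inhibition with unequal calcium effects argues against a dosing problem. If variation persists, run concentration-response curves, compare treatments within each day and treat independent preparations as the replicates.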